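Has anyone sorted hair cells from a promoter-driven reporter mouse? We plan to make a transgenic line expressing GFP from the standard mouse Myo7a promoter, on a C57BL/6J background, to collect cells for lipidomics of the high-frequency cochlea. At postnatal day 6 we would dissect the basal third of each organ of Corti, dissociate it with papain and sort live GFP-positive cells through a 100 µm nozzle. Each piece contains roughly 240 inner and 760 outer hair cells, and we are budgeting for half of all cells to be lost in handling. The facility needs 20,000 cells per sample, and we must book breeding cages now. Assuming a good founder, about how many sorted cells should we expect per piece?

Each piece holds about 1,000 hair cells, so losing half gives 500, provided every hair cell is green enough to sort. That condition deserves the most attention, because the cells come from one end of the cochlea and the reporter carries only part of the gene's regulation.

Handling seems reasonably covered. Much shorter papain digestion would leave clumps and much longer digestion would kill cells, but a moderate treatment at day 6 should fit your loss allowance. A 100 µm nozzle is ample for these cells. Age also seems suitable, since basal hair cells have differentiated and are still fairly easy to dissociate. A good founder addresses insertion-site silencing, but cannot supply regulatory elements missing from the construct.

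Myosin VIIa protein is present in all hair cells, which makes uniform GFP tempting to assume. However, Myo7a has alternative transcription starts, and total protein need not reflect the activity of the standard promoter. Outer hair cells vary strongly along the frequency axis. My expectation is that this promoter stays active in inner hair cells throughout, but weakens in outer hair cells toward the base, where another start can supply the protein. An apical piece might then approach the full yield, while your basal piece sits at the unfavourable end.

Sorting turns that gradient into a cutoff. Once outer hair cells approach autofluorescence, most of the 760 drop out, and widening the gate admits supporting cells. That leaves 240 inner hair cells, halved by handling, plus a few brighter outer ones. The lipid profile would then mainly describe inner hair cells.

I would budget for about 120 sorted cells per piece, which means roughly 170 pieces, or 85 transgenic pups, per sample. With hemizygous by wild-type matings, that is about 170 pups born. I am moderately confident, since the promoter pattern is a prediction for your line. Book on that basis, and examine GFP against myosin VIIa staining in day 6 basal whole mounts from the first transgenic litter before expanding the colony.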